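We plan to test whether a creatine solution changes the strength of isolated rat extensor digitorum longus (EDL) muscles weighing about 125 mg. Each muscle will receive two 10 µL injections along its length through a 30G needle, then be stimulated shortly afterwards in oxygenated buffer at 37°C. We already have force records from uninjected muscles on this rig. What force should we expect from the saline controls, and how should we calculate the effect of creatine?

The force of an injected muscle reflects three things done to it: it is punctured, it receives fluid, and it meets the agent. Write maximal specific force as

F = U × p × f × a,

where U is untreated force and p, f and a are the factors for puncture, fluid and agent.

First estimate p. A 30G needle is about 0.3 mm wide, so two tracks occupy a few percent of the muscle's cross-section at most. That suggests p is nearly 1, but you should expect about 0.7, even with an empty needle. One untested explanation is that the fibers are short and slightly oblique, so a lengthwise track crosses many, and each puncture may disable a whole fiber.

Next estimate f. A total of 20 µL of saline adds no detectable loss, so f is about 1. Saline controls should therefore give about 0.7 × U, and even inert creatine would appear harmful beside your uninjected records.

To solve for the factors yourself, run untreated (U), needle-only (N), vehicle (V) and creatine (C) groups. Match handling times, and fix the number, length and direction of passes. Dividing successive group means gives

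p = N/U, f = V/N and a = C/V.

The last ratio is your answer. Measure these forces at 100–200 Hz, because twitches and 60 Hz contractions can hide the damage, and report absolute specific forces alongside the ratios.

Finally, check that U reaches your usual value and that N and V are close. If V is well below N, examine the solution and its volume. If you need stronger muscles, try fewer or shorter passes first, since p accounts for the loss.

The 0.7 rests on limited evidence from acute tests of similar muscles, so replace it with your own V/U once you have it.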